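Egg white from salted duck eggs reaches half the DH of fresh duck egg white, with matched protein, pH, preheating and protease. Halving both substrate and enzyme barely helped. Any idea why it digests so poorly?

My best bet is the salt, acting during digestion, preheating or both. Salted white typically contains several percent NaCl, so it's still salty at half strength. Halving substrate and enzyme together also leaves the salt per unit of each unchanged, so the small gain doesn't clear it.

1. Salt may slow the protease directly. Desalt before heating, by cold dialysis or 10 kDa diafiltration with about five volumes of water.
2. Salt changes how the proteins unfold and aggregate. The same preheat can leave dense, poorly accessible aggregates, or spare some of the protease inhibitors in egg white. Later dilution can't undo this, but desalting first prevents it.
3. Weeks of curing may have altered the protein itself. If so, try a stronger preheat after desalting, such as 90 °C for 15 minutes at 2 to 3% protein.

To separate these, add matching salt to fresh white before preheating in one tube and afterwards in another. Digest both alongside plain fresh white and desalted salted white. Poor digestion in both spiked tubes points to the first cause, and only when salt precedes heating to the second. If desalted white still lags, suspect the third.

Keep desalting until the conductivity of the wash water stays low, then remeasure protein and recalculate the enzyme dose, since desalting changes the concentration. If you can't desalt, dilute before heating and try a higher dose of a fairly salt-tolerant protease such as Alcalase, though DH may still fall short.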